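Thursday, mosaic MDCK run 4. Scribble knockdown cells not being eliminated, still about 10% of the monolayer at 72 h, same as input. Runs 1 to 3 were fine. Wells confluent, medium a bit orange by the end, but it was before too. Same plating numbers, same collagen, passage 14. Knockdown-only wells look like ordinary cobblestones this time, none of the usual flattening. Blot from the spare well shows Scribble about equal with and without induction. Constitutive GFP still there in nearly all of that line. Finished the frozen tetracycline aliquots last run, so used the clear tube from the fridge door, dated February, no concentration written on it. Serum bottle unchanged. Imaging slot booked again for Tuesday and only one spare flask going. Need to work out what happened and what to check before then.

The knockdown wasn't induced, almost certainly because of the fridge tetracycline. Normal Scribble and no flattening both fit, and that tube could be degraded or the wrong concentration. Run 4 therefore says nothing about competition. Silencing of the hairpin is a distant second, which constitutive GFP doesn't exclude.

1. Today I'll make fresh tetracycline hydrochloride at 10 mg/ml in water, filter it and freeze single-use aliquots, dated and protected from light. Borrowed, recently validated doxycycline would also do.
2. I'll split the spare flask, keeping an uninduced stock and freezing a vial if numbers allow. I also need enough wild-type cells for Tuesday.
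3. I'll set up knockdown-only wells with no drug and with fresh drug at the dose from runs 1 to 3, replacing it every day or two.
4. On Monday I'll look for flattening and blot for Scribble, allowing at least 72 hours of induction.
5. Tuesday's cultures need to start in parallel, on my usual induction schedule, since waiting for the blot would be too late.

If Scribble drops, I'll go ahead with imaging. If it doesn't, I'll thaw an earlier passage, test it with independently sourced inducer and move the slot. Either way, the February tube is out of use, and the serum, collagen and plating stay as they are.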